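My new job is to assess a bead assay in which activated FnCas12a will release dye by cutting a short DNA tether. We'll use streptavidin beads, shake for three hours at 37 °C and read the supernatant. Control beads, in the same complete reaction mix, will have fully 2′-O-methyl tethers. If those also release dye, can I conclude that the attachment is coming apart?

That inference works only if the disabled route contributes nothing. But disabling something commonly leaves a trickle, and enough molecules or enough time can make it substantial. I think of high-copy T7 plasmids, assumed silent in bacteria without T7 polymerase, which can nonetheless make more protein than the native gene does, possibly through the host's own polymerase.

Here the supposedly closed route is cleavage of the control tether. If it remains partly open, I'll overestimate shedding, underestimate enzymatic release and perhaps redesign a perfectly good attachment.

I have grounds for suspicion, since activated LbCas12a can cut reporters modified throughout with 2′-O-methyl or phosphorothioate. Complete protection comes with locked nucleic acid (LNA) at every position, while partial LNA only slows or steers the enzyme. Even for LbCas12a the reports are mixed, and I have a different enzyme working at a surface, so I must measure it.

I'll compare 2′-O-methyl, all-LNA and DNA tethers for more than three hours, using 50 nM enzyme and guide, with and without 20 nM target. Shedding shouldn't depend on target, whereas cleavage should. I'll also look for shortened strands on a denaturing gel, and adopt the LNA control only if it shows neither fragments nor target-dependent release.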